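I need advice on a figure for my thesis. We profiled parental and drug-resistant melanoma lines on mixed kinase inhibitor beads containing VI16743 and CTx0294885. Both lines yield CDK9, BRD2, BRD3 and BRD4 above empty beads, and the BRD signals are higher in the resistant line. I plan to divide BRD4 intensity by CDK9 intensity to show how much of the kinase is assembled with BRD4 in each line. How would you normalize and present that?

Hold off, because that ratio may not measure assembly. These ligands enrich all three BRD proteins, and BRD2 and BRD3 lack BRD4's CDK9-recruiting motif. Treat all three as putative direct bromodomain binders, although enrichment alone is not proof. Your increase could simply reflect greater abundance, so check the inputs. Then titrate a BET inhibitor and a selective CDK9 inhibitor into separate lysate aliquots. If BRD4 leaves with the first but stays when the second removes CDK9, direct binding is supported. In that case, drop the ratio and measure assembly by CDK9 co-immunoprecipitation.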